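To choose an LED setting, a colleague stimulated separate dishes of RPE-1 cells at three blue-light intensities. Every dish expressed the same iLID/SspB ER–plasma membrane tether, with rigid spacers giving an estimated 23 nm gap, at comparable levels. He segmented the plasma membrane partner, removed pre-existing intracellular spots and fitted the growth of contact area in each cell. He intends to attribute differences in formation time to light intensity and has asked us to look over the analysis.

His interpretation is sound. Spacers complicate a comparison when their length differs between groups, since a longer rigid one accelerates formation, enlarges contacts, delays their disappearance and raises the level at which they settle. Had he used a short tether under dim light and a long one under bright light, he could not have separated the two causes. All his dishes share one construct, so length cannot explain differences among them.

He should proceed with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is the starting area fraction and ΔA is its increase, and plot ln2/k_on against intensity. Brighter light should shorten that half-time. Reporting density and mean size is also useful, because stronger stimulation mainly adds contacts.

He can then choose the lowest intensity that gives enough contact area quickly enough for his assay, and label the calibration with the construct used. If he later applies repeated pulses, he should watch recovery with non-activating light and confirm that the signal regains its starting value between them.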